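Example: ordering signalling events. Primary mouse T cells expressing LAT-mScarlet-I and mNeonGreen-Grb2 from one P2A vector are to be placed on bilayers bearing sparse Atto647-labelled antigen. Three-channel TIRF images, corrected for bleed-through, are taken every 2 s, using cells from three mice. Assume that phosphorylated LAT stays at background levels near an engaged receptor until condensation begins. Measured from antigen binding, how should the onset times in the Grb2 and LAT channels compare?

Grb2 binds phosphorylated LAT and helps crosslink it into condensates. An earlier Grb2 signal would require a local build-up of phosphorylated LAT before condensation, which the stated assumption excludes. Once phosphorylation rises, Grb2 binding and crosslinking should be fast relative to a 2 s frame.

A false coincidence could survive bleed-through correction if incomplete P2A separation left the two reporters fused. To mask a real delay, fused protein would have to supply enough of the early green signal to cross the detection threshold. P2A is usually efficient, leaving a small fused minority, whereas free Grb2 can bind several sites on each LAT, including endogenous LAT. Fusion is therefore unlikely to set the onset, and a blot could confirm its low abundance.

Unequal detection thresholds could also create an apparent order, because LAT appears against a membrane background while Grb2 arrives from the cytosol. With abrupt condensate growth, this and sequential channel acquisition should shift onset by only about a frame.

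The two channels should thus show essentially the same onset time, within the 2 s resolution. Both should follow antigen binding after a shared delay that varies between events, with no resolvable Grb2 lead during the wait.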